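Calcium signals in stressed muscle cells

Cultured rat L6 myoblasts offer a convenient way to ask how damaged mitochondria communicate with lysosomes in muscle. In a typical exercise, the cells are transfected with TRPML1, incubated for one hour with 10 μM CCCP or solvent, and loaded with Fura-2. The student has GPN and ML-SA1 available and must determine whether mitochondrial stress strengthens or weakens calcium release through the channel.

The two reagents answer different questions. GPN bypasses TRPML1 and gives a rough measure of the store. ML-SA1 produces a peak set by the competition between release and clearance, where approximately:

Release rate ∝ number of channels × open probability × Ca²⁺ driving force.

It is natural to expect both signals to decline as the store shrinks. However, sustained oxidation raises TRPML1 open probability, which can both cause the shrinkage and more than compensate for it. A hypothetical tripling of opening at half the driving force makes release 50% faster. Thus a smaller GPN peak can accompany a larger ML-SA1 peak, even in overexpressing cells.

First, find a nonsaturating agonist concentration. Apply each reagent to its own sister coverslip in Ca²⁺-free medium containing 1 mM EGTA. For each, calculate R = (treated peak − treated baseline)/(solvent peak − solvent baseline).

Next, compare the values. An R below one for GPN and above one for ML-SA1 suggests a tonically active, sensitized channel. When both are below one, depletion is likely, though sensitization may coexist with it. When only the agonist value falls, suspect channel inhibition or loss.

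Then patch whole endolysosomes, so that the pipette controls luminal contents. Expect increased basal current in transfected cells and increased agonist-evoked current in untransfected ones. The basal increase should mostly vanish with 5 mM N-acetylcysteine or on substituting zebrafish TRPML1.1, which senses agonists but not oxidants. Both controls rest on current recordings and need checking for Fura-2. Inhibition may require as much as 50 μM ML-SI3.

Finally, examine lysosomal pH and the immediate effect of CCCP, remembering that LysoTracker misses small pH changes.

The magnitude in myoblasts must be measured. Depletion by leak is inferred, and ER Ca²⁺ may contribute to the GPN signal. Enhancement can fail with almost empty stores and is not expected for constitutively open TRPML1, or for TRPML2, TRPML3 or TPC2.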